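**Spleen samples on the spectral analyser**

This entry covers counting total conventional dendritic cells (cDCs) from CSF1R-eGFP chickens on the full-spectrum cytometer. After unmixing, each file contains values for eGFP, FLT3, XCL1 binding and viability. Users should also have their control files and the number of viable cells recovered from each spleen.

1. Keep all live singlets, regardless of eGFP. Roughly 20% of splenic cDCs express little or no reporter despite normal surface CSF1R, and unmixing cannot restore absent fluorescence.
2. Gate the FLT3-high cluster that binds XCL1, because these markers identify cDCs independently of the transgene.
3. Multiply that cluster's fraction of live singlets by viable cells recovered to obtain the total.
4. Examine eGFP last, only to describe each bird's cDCs. If no negative or low minority appears, check for an upstream eGFP gate or acquisition threshold.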